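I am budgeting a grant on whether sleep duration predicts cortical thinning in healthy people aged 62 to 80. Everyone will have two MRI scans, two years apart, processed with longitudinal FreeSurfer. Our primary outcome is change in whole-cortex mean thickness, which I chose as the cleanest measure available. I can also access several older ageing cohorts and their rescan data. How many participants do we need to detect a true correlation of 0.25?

Your sample size depends on how reliably you measure each person's thinning, and mean thickness will probably do little better than a typical region. Averaging removes real differences in thinning rate in about the same proportion as it removes noise.

Estimate true slope variance, S, from comparable adults with at least four scans over more than four years, using percent per year adjusted for nonlinear age trends, sex and scanner. Estimate error variance, E, as half the variance of percentage differences between rescans days to weeks apart. Process everything longitudinally. For your schedule, reliability is R = S/(S + E/2).

Even with sleep measured perfectly, the observable correlation is r = 0.25 × √R. For 80% power at a two-sided 5% level, recruit about 3 + (2.8/atanh(r))² people. If R were 0.2, you would need roughly 630, against roughly 125 with perfect measurement.

Repeat this with different source cohorts and budget for the less favourable answers. Then price a four-year interval, which turns E/2 into E/8 without adding a scan.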